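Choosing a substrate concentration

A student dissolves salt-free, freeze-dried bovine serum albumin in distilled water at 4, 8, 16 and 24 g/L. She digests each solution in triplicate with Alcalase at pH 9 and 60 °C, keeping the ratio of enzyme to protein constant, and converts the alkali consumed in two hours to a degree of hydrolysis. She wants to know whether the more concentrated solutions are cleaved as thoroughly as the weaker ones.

Plot degree of hydrolysis against concentration, and judge any differences against the scatter of the triplicates. Such a plot can mislead when the stock is crude, as citrated plasma is. Small solutes then rise in step with the protein and can depress hydrolysis even in the weakest solution, so the stock needs dialysis first. This albumin, however, is salt-free and was dissolved in distilled water, leaving essentially nothing for dialysis to remove. The student can use the series as it stands and read a reproducible trend as an effect of loading.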